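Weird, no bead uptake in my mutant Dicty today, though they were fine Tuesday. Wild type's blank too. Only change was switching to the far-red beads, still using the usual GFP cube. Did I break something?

Almost certainly not. A GFP cube won't excite far-red beads or pass their emission, which explains why both strains look blank. Switch to a Cy5 cube, or a 633 or 640 nm laser, and use the camera, since far-red is barely visible by eye. If you still have today's samples, just reimage them.

Check a drop of diluted beads first to confirm the channel and set the exposure. If those are bright but the cells remain empty, check that the size, coating and concentration match the old beads. If you have no far-red optics, use a flow cytometer's APC channel or go back to Tuesday's beads.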